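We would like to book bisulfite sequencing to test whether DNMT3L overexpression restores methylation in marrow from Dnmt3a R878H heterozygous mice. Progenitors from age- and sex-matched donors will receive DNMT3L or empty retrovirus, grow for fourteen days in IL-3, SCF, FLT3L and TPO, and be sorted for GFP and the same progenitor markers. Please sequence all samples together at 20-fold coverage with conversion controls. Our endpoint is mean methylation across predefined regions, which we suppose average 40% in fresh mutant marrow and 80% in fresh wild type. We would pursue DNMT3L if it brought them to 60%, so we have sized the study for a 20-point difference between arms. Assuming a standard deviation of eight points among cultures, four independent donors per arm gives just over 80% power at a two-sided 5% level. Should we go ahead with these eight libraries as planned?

The power calculation is correct for its inputs, since a 20-point difference is two and a half standard deviations. Twenty-fold coverage is ample for a mean across many regions, conversion controls will expose incomplete bisulfite treatment, and sequencing together limits batch effects. Differentiation could masquerade as a methylation change, but sorting both arms for the same progenitor markers makes that a smaller concern.

The 20 points, however, are the distance from fresh mutant marrow to the target, and neither arm will be fresh marrow. The controls will be sorted progenitors that have been infected and driven to divide for fourteen days. Will they still be at 40%? Heterozygous R878H cells retain some DNMT3A activity, and DNMT3B may also contribute, so these regions could gain methylation without DNMT3L. Repeated division could instead erode methylation, and culture could favour particular clones. Nothing supplied establishes the direction or size of the shift.

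The empty vector keeps the comparison fair, but it does not preserve the expected effect size. If controls rose to 50% and DNMT3L reached the desired 60%, the difference would be ten points. Four donors per arm would then give only about 30% power, and roughly twelve would be needed to restore it. A result that met the stated target would usually be missed. If controls fell to 30%, DNMT3L could add a full 20 points and still be rejected for falling short of 60%. The target and the statistical test describe the same success only if the baseline stays put.

It may do so, but that is too uncertain to rest eight libraries on when it can be measured cheaply. The booking should wait for a small targeted bisulfite pilot on a representative subset of the regions, comparing fresh mutant marrow with sorted, day-fourteen empty-vector cells from the same few donors. If the cultured value is near 40%, the study can proceed as written. Otherwise, the worthwhile gain and the donor number should be reset from that value.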